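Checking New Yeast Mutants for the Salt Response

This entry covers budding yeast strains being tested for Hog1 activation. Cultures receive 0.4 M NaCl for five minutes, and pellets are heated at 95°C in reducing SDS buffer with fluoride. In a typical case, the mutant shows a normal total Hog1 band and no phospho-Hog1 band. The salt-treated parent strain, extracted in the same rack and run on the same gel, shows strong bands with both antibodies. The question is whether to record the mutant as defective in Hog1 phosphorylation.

Score the mutant as defective, subject to routine replication, and keep the hot SDS protocol. Extraction becomes a suspect when a phospho-antibody finds nothing in any heated cell extract and the only positive is purified protein that bypassed lysis. That situation calls for a comparison with unheated glass-bead lysis. Here, the parent's phosphorylated Hog1 passed through the whole procedure and gave a strong band, so this signal survives the preparation.

1. Grow three independent cultures of each strain to the same mid-log density. Separate cultures reveal biological variation and guard against a missed salt addition.
2. Take an untreated sample from each, add NaCl to 0.4 M, and sample at five minutes and at a few later times. The response is transient, and later samples distinguish a delayed response from an absent one.
3. Harvest quickly and freeze in liquid nitrogen, handling all tubes alike. Harvesting can itself stress cells and change Hog1 phosphorylation.
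4. Extract every pellet in the usual SDS buffer at 95°C for five minutes. Rapid denaturation stops kinases and phosphatases, which is an advantage for a site that tolerates it.
5. Load equal amounts of protein, with the treated parent on every gel. That lane checks stimulation, extraction, transfer, and detection together.
6. Include a dilution series of the treated parent extract. It establishes the linear range and shows how weak a response you could have seen.
7. Probe for phosphorylated and total Hog1, and express each phospho-to-total ratio relative to the treated parent. This corrects for Hog1 abundance, although it does not measure the percentage of molecules modified.
8. If the blank repeats, record that salt-induced phosphorylation is below the detection limit in the mutant. Restore the wild-type gene and look for the band to return, since rescue ties the defect to the intended mutation.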